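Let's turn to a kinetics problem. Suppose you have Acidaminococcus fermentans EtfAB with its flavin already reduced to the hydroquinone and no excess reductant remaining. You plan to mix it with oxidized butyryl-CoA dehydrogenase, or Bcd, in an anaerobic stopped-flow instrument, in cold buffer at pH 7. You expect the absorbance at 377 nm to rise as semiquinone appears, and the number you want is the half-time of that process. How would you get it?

You would take it from the 377 nm trace in the usual way.

Some of you will remember that this pair of proteins can fool a spectrophotometer. That happens when you reduce EtfAB with one equivalent of NADH in the presence of Bcd and ask how much radical forms. The trace barely moves, yet you end up with about one semiquinone per EtfAB, more than you get without Bcd. For that question, you compare mixed and summed spectra and count radicals by calibrated electron paramagnetic resonance.

Now look at what is in our syringe. We are starting from the hydroquinone, and we are asking for a time. Even with Bcd present, 377 nm can time semiquinone formation from the hydroquinone. There is no NADH being consumed, and we never need to turn the signal into a concentration. If the bound radical absorbs a little less than the free one, the rise is a little smaller, but scaling a curve does not move its halfway point.

So here is the procedure. Make the flow path anaerobic, and let both solutions reach the working temperature. Mix them and record at 377 nm, sampling quickly enough to define the rise and for long enough to see its plateau. Collect several shots.

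If the rise has a single phase, fit it to A(t) = A∞ − ΔA exp(−kt), where A∞ is the plateau, ΔA is the amplitude and k is the observed rate constant. Let all three vary, and notice that you haven't supplied an extinction coefficient anywhere. Inspect the residuals as you would for any kinetic fit, and add a second phase only if they require it.

Then calculate the half-time as ln 2 divided by k, average across your shots, and report it with the temperature and protein concentrations. Go ahead and use the absorbance trace.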